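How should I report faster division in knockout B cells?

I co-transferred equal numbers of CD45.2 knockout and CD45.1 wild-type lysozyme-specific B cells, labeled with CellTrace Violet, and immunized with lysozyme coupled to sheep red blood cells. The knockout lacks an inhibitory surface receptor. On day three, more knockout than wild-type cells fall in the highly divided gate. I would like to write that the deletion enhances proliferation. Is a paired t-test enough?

Your two populations recognize the same antigen in the same spleen, so they draw on the same limited T cell help. If the knockout takes more, the wild-type cells may divide less. You could get this gap with almost no rise in knockout division, and a paired test cannot tell you which side moved. Here is how to find out.

1. Repeat the transfer alongside a control mix of CD45.2 wild-type littermate cells and CD45.1 reference cells. Use one reference preparation, and match the ratio, cell dose and immunization. Split recipients about evenly, because the key comparisons run between mice and are noisier than paired ones.

2. Record the highly divided fraction within each population. Knockout:wild-type ratios and shares of total donor cells hide the information you need.

3. Plot all four populations. Call the means M for the knockout, Rm for its partner, W for the littermate and Rw for its partner.

4. Estimate three contrasts with confidence intervals, using mice as replicates and experiments as blocks. M − W is the knockout's change under competition. Rm − Rw is its neighbors' change. (M − Rm) − (W − Rw) is the corrected gap. This equals the first contrast minus the second, so even the corrected gap may mostly reflect slower wild-type cells.

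5. Check that W resembles Rw and that any reference shift recurs across experiments. Call the reference stable only if the interval for Rm − Rw excludes a meaningful share of the gap.

6. To probe further, raise the knockout fraction and see whether the shift grows. Transfer each genotype alone to learn whether the phenotype needs wild-type competitors.

Evidence for such shifts comes from one receptor in mouse B cells, so their size and direction could differ for yours. Until you have the control mix, write only that knockout cells divided more than competing wild-type cells.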